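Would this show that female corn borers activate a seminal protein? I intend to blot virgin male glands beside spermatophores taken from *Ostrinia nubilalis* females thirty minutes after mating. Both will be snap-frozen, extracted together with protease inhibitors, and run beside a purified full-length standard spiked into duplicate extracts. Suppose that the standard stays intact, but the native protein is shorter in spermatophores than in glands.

Best answer. Breakdown during extraction is the obvious objection, but your intact spiked standard would answer it.

What remains is that you'd be inferring who did something from where it happened. A secretion can carry its own processing enzymes, which act after release wherever it lands. The female could be merely the container, so you would have shown shortening, without showing her involvement or any activation.

There is a real example in *Spodoptera exigua*. Males separated from their mates after five minutes still complete a spermatophore, and an accessory gland protein is cleaved in it regardless, pointing to a male protease.

Nobody can promise that corn borers will continue likewise. Gently uncouple a few pairs at five minutes, keep the males alive, and see whether they produce something matching a natural spermatophore in shape and filling. If so, freeze external and natural specimens at matched times from the start of coupling, and blot them together. The same short band in both would argue that the male can do the cutting. If they don't continue, use immediate dissection and report the protease's source as unresolved.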